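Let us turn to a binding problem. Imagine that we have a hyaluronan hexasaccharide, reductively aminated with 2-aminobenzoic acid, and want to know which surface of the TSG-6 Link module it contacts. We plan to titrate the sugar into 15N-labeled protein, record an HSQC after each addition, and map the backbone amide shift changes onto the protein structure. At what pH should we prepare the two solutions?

That tag may remind you of an unusual choice of conditions. With the tetrasaccharide carrying the same tag, you go to pH 9.4 at 5 °C when you want restraints from two particular protons, the aniline NH and the amide NH of the opened GlcNAc. Staying near 6 out of habit would miss their optimum.

But ask yourselves whose protons we are watching today. The nitrogen-15 is in the protein, and the peaks we will follow belong to its backbone. Neither linker NH enters our map. Both could be invisible and we would still have our answer. What we cannot afford to lose are the protein's exposed amides, which exchange rapidly in alkali and lie on the very surface that we hope to examine.

So we run a conventional titration. Put protein and sugar in the same solution conditions, and match their pH carefully, so that drift does not masquerade as binding. Record the free protein, add the sugar in steps, and follow the peaks that move. We do all of it at pH 6.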